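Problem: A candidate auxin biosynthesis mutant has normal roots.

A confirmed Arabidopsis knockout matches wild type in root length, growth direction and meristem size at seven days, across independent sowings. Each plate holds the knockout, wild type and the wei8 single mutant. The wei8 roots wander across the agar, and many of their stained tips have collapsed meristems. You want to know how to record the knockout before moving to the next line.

**Likely explanation.** The knockout has no root defect that this assay can detect.

Normal roots are misleading when the growth conditions conceal weak auxin deficiency. The warning sign is a wei8 control that also looks nearly normal, as it can on horizontal plates kept in the light. In that event, you would repeat the experiment on vertical plates, with three dark days followed by four in continuous light.

Here, wei8 has already lost both direction and meristem integrity on the very plates that carry the knockout. Your conditions therefore expose a mild biosynthesis defect, and there is no reason to change them.

**Action.** Accept the negative result. Complete the usual comparison with wild type, giving the differences and their confidence intervals, and show wei8 alongside as the positive control. Include the plate orientation and lighting in the record. Describe the line as having no detectable seedling root phenotype under those conditions, which leaves open a role for the gene in other tissues or at other stages. Then proceed to the next line.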